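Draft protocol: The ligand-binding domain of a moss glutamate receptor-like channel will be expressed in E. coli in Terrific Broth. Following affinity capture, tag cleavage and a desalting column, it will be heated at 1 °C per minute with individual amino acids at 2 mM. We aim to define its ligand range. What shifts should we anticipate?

Comments: The reference sample has a history of exposure to the compounds being tested. Where the environment has already delivered a dose, a further one reveals little, however important the substance. Wheat unable to store excess zinc illustrates this: unsupplemented compost is enough to sterilise it, so adding zinc makes no difference to seed set.

Broth and host are your compost. If the domain leaves them holding an amino acid, its reference melt will be high, its shifts small and its apparent ligand range too narrow.

In the related bacterial solute binding proteins, a true ligand at millimolar concentration can produce no shift, contrary to simple theory, but about 10 °C after exhaustive dialysis. Retained metabolite is the probable reason. Whether your domain behaves likewise needs checking before any negative is believed.

1. Reserve some desalted protein.
2. Dialyse the remainder through about four buffer changes with vigorous mixing.
3. Confirm that it still melts cooperatively.
4. Test both portions at 20–40 µM with the same amino acids. Carryover should appear as a lower baseline and larger shifts after dialysis.
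5. If both remain flat, examine occupancy by mass spectrometry.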